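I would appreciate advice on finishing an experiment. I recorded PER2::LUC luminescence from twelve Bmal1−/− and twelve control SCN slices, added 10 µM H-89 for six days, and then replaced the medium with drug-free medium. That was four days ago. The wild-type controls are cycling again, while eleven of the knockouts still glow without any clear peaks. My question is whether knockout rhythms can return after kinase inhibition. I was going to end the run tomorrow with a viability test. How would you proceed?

Postpone the viability test and wash the slices out again. After days in H-89, Bmal1−/− slices usually stay arrhythmic through one medium change and restart only after another. Neither H-89's reversibility nor your recovered controls guarantees that the knockout network will restart, so stopping tomorrow would probably underestimate recovery.

1. Check that the current recording spans several of each slice's longest baseline cycles. Three to seven days is a reasonable allowance.
2. Move every insert, including controls, to a new dish with 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin.
3. Seal the dishes and record at 36 °C for at least another week.
4. Remove drift and score repeated peaks against each slice's pretreatment intervals, which may be far from 24 hours.
5. Give the fraction recovered after each change, and only then test viability.

The evidence for this behavior is limited, and its cause is unknown. In your next run, transfer some knockouts into fresh H-89 at each change to see whether handling alone restarts them.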